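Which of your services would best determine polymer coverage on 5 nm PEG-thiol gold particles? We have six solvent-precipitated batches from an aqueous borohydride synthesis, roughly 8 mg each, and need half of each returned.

Thermogravimetric analysis (TGA) is the best choice, combined with TEM sizing to convert mass loss into chains per square nanometer. It is destructive, but about 3 mg per batch should suffice. A 5 nm gold core carrying one 2 kDa chain per square nanometer is about 17% polymer, giving an easily measured loss of 0.5 mg.

The main risk is free PEG, which can precipitate with the particles and which TGA counts as coating. I would proceed as follows:

1. Set aside the 4 mg you need from each batch, and submit the rest with the PEG molecular weight, end group and about 10 mg of the neat PEG-thiol.
2. Redisperse in water and wash four or five times in prerinsed centrifugal filters to remove free polymer and salts. A 50 kDa cutoff usually suits PEG up to 5 kDa. Try one batch first to check recovery and confirm by NMR that the last filtrate is essentially free of PEG.
3. Keep a drop for TEM and measure at least 200 cores per batch, since a 10% diameter error gives about a 10% coverage error. Freeze-dry the remainder.
4. Run TGA under nitrogen, holding at 80 °C to dry, then heating at 10 °C/min to 600 °C. Include an empty pan baseline and the neat PEG.
5. Calculate chains per square nanometer as 1,940 times the core diameter in nanometers times the polymer-to-gold mass ratio, divided by the PEG molecular weight in g/mol. Roughly one to four is plausible, with longer chains toward the low end.

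This allows only one run per batch, so treat small differences cautiously. If washing leaves under about 2 mg, or you need replicates, choose quantitative proton NMR after dissolving the cores, paired with ICP-OES for gold. DLS is a useful, recoverable check on batch consistency, but it cannot give a grafting density.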